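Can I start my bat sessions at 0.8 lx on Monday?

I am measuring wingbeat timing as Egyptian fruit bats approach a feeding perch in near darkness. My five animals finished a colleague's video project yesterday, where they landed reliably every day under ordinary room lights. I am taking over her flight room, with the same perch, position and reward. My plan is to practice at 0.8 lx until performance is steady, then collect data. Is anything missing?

Yes, you can start on Monday, and nothing is missing. Beginning in near darkness is a concern when bats still have to learn where the perch is, which they probably do mainly by eye. Yours were landing reliably on that very perch, in that room, with the lights on until yesterday. They already know the location, so an extra lit phase is unnecessary.

Leave the furnishings alone and practice at 0.8 lx as planned. Collect wingbeat data from each animal once it manages 80% successful landings on two consecutive days.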